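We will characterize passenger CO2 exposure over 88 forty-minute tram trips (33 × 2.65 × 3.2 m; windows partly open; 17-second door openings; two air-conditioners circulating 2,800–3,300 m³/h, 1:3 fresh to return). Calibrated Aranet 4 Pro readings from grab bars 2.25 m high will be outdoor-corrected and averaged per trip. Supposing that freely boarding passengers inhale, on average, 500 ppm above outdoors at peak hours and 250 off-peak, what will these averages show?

I want to know whether air at a grab bar resembles the air passengers inhale. People cluster, so local CO2 pockets are conceivable. The cabin holds about 280 cubic metres, however, and circulating roughly 3,000 cubic metres an hour turns that over every five or six minutes, or faster if the figure is per unit. Fresh air from the system replaces it only about every 20 minutes, before counting windows and doors. Mixing therefore outpaces removal, helped by body heat, passenger movement and the tram's motion. Some lengthwise gradient will remain, but to misrepresent 88 trips it would have to keep the meters consistently in unusually crowded or empty air. With passengers boarding freely, I expect much of it to average out.

The height also gives me pause, since a meter at 2.25 metres could sit near a ceiling outlet. Yet the supply is three-quarters return air, so even a meter directly in that stream would see about 75% of the return air's excess CO2. Away from outlets and open windows the error should be much smaller, particularly as warm exhaled air rises towards the meter.

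Finally, the sensor takes a few minutes to respond and will smooth over the dips from 17-second door openings. That matters for brief peaks, but changes a forty-minute mean very little.

I expect the averages to show about 500 ppm above outdoors at peak hours and about 250 ppm off-peak, preserving the twofold contrast. With outdoor air near 420 ppm, those correspond to raw readings around 920 and 670 ppm. Individual trips will scatter with occupancy and window opening, and I would roughly allow 10 to 20% for placement, but the averages should fairly represent typical passenger exposure.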